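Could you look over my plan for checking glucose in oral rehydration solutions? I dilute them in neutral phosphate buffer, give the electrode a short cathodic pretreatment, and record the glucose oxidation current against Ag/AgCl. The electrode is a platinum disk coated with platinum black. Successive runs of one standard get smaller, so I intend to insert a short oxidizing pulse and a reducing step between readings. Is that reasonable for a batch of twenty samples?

Yes, use the oxidizing pulse. The right cleaning step depends on the metal that oxidizes glucose, and on your electrode that can only be platinum.

The advice would change if platinum were just generating hydroxide for neighboring nickel. Oxidized nickel appears to retain gluconate, and such electrodes are better served by roughly 60 s at −0.2 V between scans, with holds at 0 to +0.2 V making things worse. Platinum black on platinum offers no nickel sites, so that concern does not arise.

1. Scan in blank buffer to find where platinum oxide forms and where it is reduced.
2. After each measurement, pulse briefly into the oxide region to remove adsorbed residues, avoiding vigorous gas evolution.
3. Step back far enough to reduce the oxide, and use identical timing before every reading.
4. Confirm that your highest standard now repeats and that blanks return to baseline.

Match the salts in your standards to the diluted samples, because chloride suppresses glucose oxidation on platinum. Then calibrate, verify a spike, and run the batch.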